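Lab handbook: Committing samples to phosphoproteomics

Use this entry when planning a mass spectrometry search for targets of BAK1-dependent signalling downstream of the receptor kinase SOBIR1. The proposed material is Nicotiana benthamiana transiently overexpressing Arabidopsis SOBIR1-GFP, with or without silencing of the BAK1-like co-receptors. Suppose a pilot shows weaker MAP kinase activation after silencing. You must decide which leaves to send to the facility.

1. Measure SOBIR1 before booking. In this system, silencing reduces the receptor itself, so lost phosphopeptides cannot simply be assigned to BAK1 signalling. The share due to receptor shortage is unresolved.
2. Co-express an unrelated GFP-tagged membrane protein of another size, because a fall in both suggests poor expression generally. Blot immunoprecipitates from equal total protein at about 40 hours, since crude extracts can miss SOBIR1.
3. If SOBIR1 falls, move to unsilenced plants and co-express untagged Arabidopsis BAK1 D416N or C408Y, which interfere with signalling. Include wild-type BAK1 and a neutral construct for comparison. Use an OD600 of 0.5 each, and 1 for the expression booster P19.
4. Immunoprecipitate on day two. Divide SOBIR1's Pro-Q Diamond phosphoprotein signal by its Sypro Ruby protein signal to correct for amount, taking no added BAK1 as 100%.
5. Recheck abundance, as unequal levels would bring the ambiguity back. Try adjusting the inoculum if needed.
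6. Score cell death on day three to confirm interference. Submit day-two material from treatments with comparable SOBIR1 but different signalling.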